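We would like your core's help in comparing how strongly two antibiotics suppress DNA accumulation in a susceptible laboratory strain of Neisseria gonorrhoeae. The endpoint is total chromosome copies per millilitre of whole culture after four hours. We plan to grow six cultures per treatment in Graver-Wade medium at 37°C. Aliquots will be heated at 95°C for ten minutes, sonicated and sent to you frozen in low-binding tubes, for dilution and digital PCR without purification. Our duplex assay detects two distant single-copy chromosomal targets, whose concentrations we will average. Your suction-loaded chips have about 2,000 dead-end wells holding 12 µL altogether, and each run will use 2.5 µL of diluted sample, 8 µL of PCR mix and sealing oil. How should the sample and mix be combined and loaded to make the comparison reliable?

The natural choice is to premix sample and reagents, because Poisson counting assumes that every well draws from the same solution. Loading them successively might rinse the inlet, but dead-end wells exchange little liquid, so it risks giving different wells different shares of DNA and polymerase.

The complication is volume. Your reaction is 2.5 + 8 = 10.5 µL, leaving 12 − 10.5 = 1.5 µL of capacity unfilled. Some wells may therefore receive oil alone or fill partly. Assuming that the chip holds 12 µL of reaction would understate its concentration by roughly 1.5/12 = 12.5%. A constant error would cancel between antibiotics, but variable filling might not. Topping up with water would dilute your reagents, whereas the spare capacity usefully allows essentially the whole sample to enter.

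Could the lysate defeat premixing? Sonication reduces viscosity and separates linked chromosome copies, while dilution reduces inhibition. Heating can separate strands that then count independently, but identical processing should largely cancel that in a ratio. The drugs could alter the relative abundance of your two loci, which the duplex readings will reveal before averaging.

I would mix the 2.5 µL and 8 µL thoroughly in a low-binding tube, with reagents at working strength in the final 10.5 µL, draw it all in, and follow immediately with oil, admitting no air. For each target, take the negative natural logarithm of the negative fraction among filled wells and multiply by the number filled. Divide by 2.5 µL, multiply by the dilution factor and by 1,000 for copies per millilitre, and average the targets.

I am fairly confident that this will give a reliable comparison, though less sure of absolute counts. As precautions, use a passive reference dye to exclude empty wells and reject chips with substantially uneven filling, and dilute both treatments to similarly low occupancy, where unequal well volumes matter least.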